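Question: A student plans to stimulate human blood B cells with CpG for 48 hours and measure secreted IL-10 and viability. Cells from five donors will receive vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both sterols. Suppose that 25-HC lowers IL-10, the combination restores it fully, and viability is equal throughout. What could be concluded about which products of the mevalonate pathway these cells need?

Model answer: The design uses a rescue to locate a requirement within a pathway, but never observes the pathway itself. Such an argument has a hidden premise, that the rescued cells are still inhibited. An agent that removes the inhibition will reverse its consequences without identifying the missing substance, and can do so completely.

Here the premise is that SREBP-2 target genes remain repressed when cholesterol accompanies 25-HC. If it is false, the student will overstate the evidence for cholesterol shortage and may discard an intermediate that matters.

There is reason to doubt it. In activated human CD4+ T cells, soluble cholesterol restores these transcripts instead of lowering them further. The cause is unknown, so for B cells this is a suspicion to be tested. As it stands, the result would show only that cholesterol opposes the effect of 25-HC on IL-10.

To go further, the student should quantify LDLR, HMGCS1, FDFT1 and DHCR7 transcripts in all four groups, relative to each donor's vehicle. Continued repression alongside restored IL-10 would favour a true bypass. Restored expression would mean that the inhibition may simply have been cancelled, and no upstream product could be excluded.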